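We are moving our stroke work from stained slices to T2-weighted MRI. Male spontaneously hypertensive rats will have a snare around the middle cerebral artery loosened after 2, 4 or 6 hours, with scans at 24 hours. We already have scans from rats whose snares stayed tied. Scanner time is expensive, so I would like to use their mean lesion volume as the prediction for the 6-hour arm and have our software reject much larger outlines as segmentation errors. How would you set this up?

Remove that rejection rule, because permanent occlusion is not an upper limit. In this model, expect about the permanent volume after release at 2 or 4 hours, but about 1.5 times that volume at 6 hours. The early plateau shows only that reflow has stopped rescuing tissue. Later reflow can add injury, and your software would discard those lesions.

1. Scan a concurrent permanent group, imaging everyone 24 hours after occlusion onset.
2. Watch the artery refill at release. Match anesthesia and feeding, and check glucose beforehand.
3. Calculate volume as the sum of (contralateral hemisphere area − normal-appearing ipsilateral area) × slice thickness. Expect the excess to survive this correction.
4. Report swelling separately as the contralateral to ipsilateral hemisphere ratio.
5. Before blaming segmentation or surgery for large lesions, see whether swelling also increased and shams are clean.

The evidence for the 1.5 factor is thin and other laboratories' results are mixed, so pilot 6-hour release against permanent occlusion on your scanner. Residual edema may contribute, and a larger lesion at one day does not establish greater lasting tissue loss.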